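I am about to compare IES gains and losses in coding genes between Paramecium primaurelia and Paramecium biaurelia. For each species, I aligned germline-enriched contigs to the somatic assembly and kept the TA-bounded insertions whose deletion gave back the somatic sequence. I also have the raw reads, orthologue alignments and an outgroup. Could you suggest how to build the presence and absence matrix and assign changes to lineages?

First make sure that your absences are real. Two IESs with just a few retained bases between them align as one insertion. Deleting it between its outer TAs also takes out the spacer and a retained TA, so your filter generally discards both elements, which could look like evolutionary loss.

1. In each genome, locate pileups of germline read-alignment ends on the somatic assembly, without requiring TA.
2. Where a pileup has no catalogue entry, recover the rejected insertion or reassemble locally.
3. Test these and your other rejects as pairs. Find two nearby somatic TAs, then the same TAs and spacer inside the germline segment, allowing even a one-base spacer.
4. Accept two IESs if each is TA-bounded and at least about 26 bp, counting one TA, and deleting both restores the somatic sequence exactly.
5. Confirm with reads across the spacer and outer junctions.

Then match positions across orthologues, code unresolved sites as unknown, and infer direction from the outgroup. The splitting procedure has not been benchmarked, so amplify and sequence some recovered loci from fresh DNA.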